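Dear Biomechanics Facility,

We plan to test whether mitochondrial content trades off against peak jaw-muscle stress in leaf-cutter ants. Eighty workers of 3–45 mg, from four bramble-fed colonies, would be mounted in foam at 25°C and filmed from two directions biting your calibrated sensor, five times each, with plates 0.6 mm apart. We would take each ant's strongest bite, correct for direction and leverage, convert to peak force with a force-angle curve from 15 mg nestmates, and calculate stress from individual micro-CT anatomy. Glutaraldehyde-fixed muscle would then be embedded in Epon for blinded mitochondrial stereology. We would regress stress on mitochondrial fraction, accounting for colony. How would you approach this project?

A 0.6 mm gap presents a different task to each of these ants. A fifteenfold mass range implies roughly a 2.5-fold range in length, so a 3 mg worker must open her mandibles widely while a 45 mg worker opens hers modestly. Does that tell us who bites furthest from her best angle? Only if all sizes share one optimum, as the 15 mg curve assumes. Head proportions change with worker size, so the optimum could move too, and a small ant opening widely might be nearer her peak than a large one opening modestly. A shared curve could then bias stress with size in either direction. If mitochondrial fraction also tracks size, that could create or conceal a trade-off. Accounting for colony would not remove the error, and micro-CT alone cannot give optimal fibre length.

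I would first measure force-angle curves at several plate spacings in small, medium and large workers, at least eight of each. Then convert each ant's bite using the curve for her size, and proceed with the rest as planned.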